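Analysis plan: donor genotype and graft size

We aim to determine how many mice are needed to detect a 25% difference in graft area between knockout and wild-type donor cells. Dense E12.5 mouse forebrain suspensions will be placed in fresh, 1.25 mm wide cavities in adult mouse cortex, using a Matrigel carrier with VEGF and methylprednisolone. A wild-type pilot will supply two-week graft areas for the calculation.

The carrier ratio will be fixed before variance is estimated. In this model, Matrigel and medium at 1:2 or 1:3 often leave gaps and give more variable sizes than 1:4. Grafts at 1:4 also exceed those at 1:3 or 1:5 in size. Defaulting to a firm, rich gel could therefore inflate the number of mice required.

Since outcomes are not uniform across laboratories, the pilot will include both 1:4 and our existing mix, in several animals each. Lot, cell density, volume and handling will be matched. A blinded scorer will record area and gaps, and we will calculate each mix's coefficient of variation (CV), the standard deviation divided by the mean. No mechanism will be inferred from this comparison.

For 80% power at a two-sided 5% level, we will need approximately 16 × (CV/0.25)² independent grafts per genotype. Doubling the CV thus quadruples the requirement. We will add a margin, since small pilots estimate variance loosely.

Both genotypes will receive the same carrier. It will be 1:4 unless our existing mix does at least as well on area, gaps and consistency.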